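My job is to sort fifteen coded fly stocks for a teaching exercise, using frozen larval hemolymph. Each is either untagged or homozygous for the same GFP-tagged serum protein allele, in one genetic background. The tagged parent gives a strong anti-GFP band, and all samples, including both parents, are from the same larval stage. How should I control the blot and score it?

I'll be drawing conclusions from empty lanes, which is risky when targets differ in visibility and the control is the easiest of them. With assorted hemolymph fusions, half or more can escape detection, probably because each protein tolerates and retains its tag differently. That is why candidate lists need a panel of known circulating proteins.

Here there is no assortment. Every tagged stock makes the very molecule that the tagged parent makes, so one positive represents them all.

I'll run the two parents beside the fifteen samples, load equally and check transfer as always. A band at the parental size means tagged, and no band means untagged.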